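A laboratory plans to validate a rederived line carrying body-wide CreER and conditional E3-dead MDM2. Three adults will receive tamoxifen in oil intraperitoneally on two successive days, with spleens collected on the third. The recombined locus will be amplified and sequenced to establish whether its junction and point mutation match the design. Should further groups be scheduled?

A stressful delivery here coincides with the onset of a stress-sensitive genotype. In such mice, intraperitoneal dosing can injure the intestine, probably by provoking accumulated p53. A survival study would then overstate lethality, since equal subcutaneous doses can be tolerated with similar recombination.

To mislead, however, the injury must be able to reach the measurement. This measurement is a DNA sequence, fixed by the construct and by where Cre cuts. Gut damage may well be starting at collection, but it cannot rewrite the junction in spleen cells.

No further groups are needed. The laboratory should dose the three mice as planned, with routine welfare checks, and sequence each product on both strands.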